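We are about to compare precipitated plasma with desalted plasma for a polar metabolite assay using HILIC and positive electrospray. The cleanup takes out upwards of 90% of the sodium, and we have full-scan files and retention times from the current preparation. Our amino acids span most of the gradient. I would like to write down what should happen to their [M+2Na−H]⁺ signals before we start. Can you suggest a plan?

Make your predictions by elution position, because a general decline is unlikely. Sodium both creates adducts and suppresses ionization, and adduct area is roughly proportional to recovery × ionization efficiency × adduct fraction. Where suppression is severe, removing most of the sodium can gain more through efficiency than it loses through fraction.

1. Trace m/z 226.95 in your existing files to find the sodium band.
2. Write "increase" beside polar amino acids that emerge after it.
3. Write "decrease" only beside the earliest, least polar ones, such as phenylalanine, leucine and tryptophan. Intermediate ones such as valine may hold steady.
4. Measure absolute areas in paired preparations, treating protonated ions and adducts separately.
5. Infuse labelled analytes after the column while injecting each preparation and solvent. Calculate 100 × (extract signal / blank signal) − 100 for each ion across the run. Values that become less negative after cleanup show relief of suppression.

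Support for this pattern is limited and its cause is not settled, so let your paired samples establish the size of each change.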